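Someone mapping chromatin would reasonably take more MPP8 at a site to mean more HUSH, the silencing complex that contains it. From my reading, MPP8 also binds independently, and can increase as HUSH leaves. My note to myself is that a familiar identifier may report on things beyond its best-known owner.

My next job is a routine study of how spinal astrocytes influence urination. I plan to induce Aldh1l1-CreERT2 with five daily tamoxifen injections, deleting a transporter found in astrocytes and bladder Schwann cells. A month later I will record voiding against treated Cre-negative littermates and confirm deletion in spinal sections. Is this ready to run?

I am letting one identifier define my target, with no survey of what else it selects along this pathway. That is how one population acquires another's properties. For MPP8 I can read Aldh1l1, and for independent binding, possible activity in bladder glia. I could end up crediting the cord with a change that began in the bladder wall.

So it isn't ready. Aldh1l1 occurs in the tongue's S100-positive Schwann cells, and this driver can significantly cut a floxed protein in tongue nerves. I can only suspect that for bladder. I will first score Cre reporter activation among its SOX10-positive nerve cells, and compare transporter staining between genotypes. If staining is unchanged, I will confirm induction in brain and test nerve for recombination before calling it spared. Attributing the phenotype to astrocytes will also take a second driver or local manipulation.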